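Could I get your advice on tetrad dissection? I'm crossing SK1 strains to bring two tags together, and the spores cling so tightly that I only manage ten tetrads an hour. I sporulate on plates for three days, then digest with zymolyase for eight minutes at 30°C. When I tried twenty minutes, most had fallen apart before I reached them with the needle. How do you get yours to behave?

I'd try 12 to 14 minutes and then stop the digest cold. SK1 spores are sticky, and your two times probably bracket the useful window.

1. Suspend a match head of cells in 50 µl of zymolyase in 1 M sorbitol. Keep your current concentration so your timings still apply (about 0.5 mg/ml of 100T is typical), and freeze single-use aliquots for consistency.
2. Digest at 30°C, removing 10 µl at 10, 12, 14 and 16 minutes. Add each gently to 100 µl of ice-cold sorbitol and keep it on ice, since the enzyme otherwise carries on while you set up.
3. Check them under the microscope. You want the sample in which most tetrads have lost the ascus wall and relaxed into a diamond, with few loose spores.
4. Run 10 to 15 µl down a tilted YPD plate using a cut tip. Don't vortex, spin or spread, because shear may be what scattered your twenty-minute digest. Use level plates dried for two or three days on the bench.
5. Move a tetrad to clear agar, rest the needle on it and tap the stage lightly to shake the spores apart. Abandon any that resist for more than about 20 seconds.

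If they still cling, try a plate sporulated for just one or two days, which is usually enough for SK1 and often digests more easily. You can also lay out a row of tetrads and return after 20 to 30 minutes to split them. If spores stick to the needle instead of each other, clean it and check for a chipped tip.

You may need fewer tetrads than you think. With unlinked tags, a quarter of spores carry both, so a dozen tetrads gives about twelve candidates, usually including both mating types. If the tags are closely linked and have different markers, plate random spores on double selection, then confirm haploidy, because surviving diploids will grow too.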